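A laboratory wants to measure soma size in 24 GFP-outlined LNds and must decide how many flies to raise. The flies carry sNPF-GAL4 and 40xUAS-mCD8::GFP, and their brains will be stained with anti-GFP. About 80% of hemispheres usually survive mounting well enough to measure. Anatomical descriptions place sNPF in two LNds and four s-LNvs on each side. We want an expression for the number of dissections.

A cell turns green only if the driver is sufficiently active there, whatever peptide it contains. With r visible cells per hemisphere and a usable fraction f, N brains yield 2Nrf cells. Therefore N = k/(2rf) for k cells.

The peptide's r = 2 suggests eight brains. But sNPF-GAL4 rarely labels LNds or s-LNvs, even with this staining: expect r near zero in females and below 0.5 in males. Assuming 0.2 gives 75 males. Evidence is sparse and covers one line, so measure r in each sex before expanding the cross.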